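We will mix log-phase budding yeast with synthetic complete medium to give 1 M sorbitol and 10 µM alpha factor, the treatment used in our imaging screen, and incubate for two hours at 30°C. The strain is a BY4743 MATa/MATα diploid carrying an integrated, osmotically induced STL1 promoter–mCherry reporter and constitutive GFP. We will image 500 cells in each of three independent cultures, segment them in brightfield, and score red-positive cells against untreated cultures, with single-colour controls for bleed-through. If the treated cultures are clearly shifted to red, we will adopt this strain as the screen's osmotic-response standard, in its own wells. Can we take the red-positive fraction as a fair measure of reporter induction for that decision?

If the reporter works, 1 M sorbitol should activate Hog1, switch on the STL1 promoter and leave many cells redder than untreated ones. I need to see whether anything else could produce that shift, or badly distort the count.

Alpha factor catches my eye first. In a MATa haploid it would cause arrest and shmoos, which could affect both segmentation and fluorescence per cell. But this is a MATa/MATα diploid, where a1–α2 represses haploid-specific signalling genes and the alpha-factor receptor is not expressed. I expect no pheromone response, while the osmotic pathway remains intact. That would matter for a pheromone or crosstalk standard, but the job here is osmotic response. The strain also has its own wells, so it cannot affect the screen's other cells.

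Could shrinkage make cells look red by concentrating background fluorescence? Water loss is immediate, but glycerol accumulation should restore much of the volume well before two hours. Any remaining change is modest beside the induction of a promoter that is nearly silent without stress. Green leaking into the red channel is covered by the single-colour controls, and brightfield segmentation means that cells are not selected for being bright.

Could I miss real induction? STL1 transcription is transient, but mCherry is stable and should retain a record of the pulse. Two hours allows substantial maturation, and roughly one division at most would not erase a strong signal. Integration removes plasmid loss as a source of dark cells.

With 500 cells, the counting error is at most about two percentage points per culture, and three cultures will show whether the shift repeats. The fraction tells me how many cells respond, without giving the strength of each response, and that is enough for this choice.

I can take the red-positive fraction as a fair measure here. I would go ahead as planned and adopt the strain if the treated cultures shift clearly to red.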